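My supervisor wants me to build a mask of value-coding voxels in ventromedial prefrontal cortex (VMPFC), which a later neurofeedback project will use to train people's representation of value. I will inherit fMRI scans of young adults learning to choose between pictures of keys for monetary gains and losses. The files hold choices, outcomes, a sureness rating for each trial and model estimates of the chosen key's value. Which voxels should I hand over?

Ordinarily I would threshold a chosen-value map, but that only locates activity, and this project depends on what the activity represents. Value rises with confidence. In young adults learning from monetary gains and losses, confidence ratings predict VMPFC viewing activity better, and only small anterior and ventral patches retain a value effect once ratings are included. My map would promise more than it showed.

So I will z-score value and ratings within person and run, across gains and losses, and look at their correlation. Both will modulate one viewing regressor, with orthogonalisation off. In an independent VMPFC mask, I will fit value with and without ratings, keeping everything else fixed, then test the joint coefficients against zero and each other with one-sample and paired t-tests.

For the deliverable, I will map the joint model's value coefficient with correction for multiple comparisons. Voxels that drop out could still carry value, but I cannot vouch for them. I will hand over only the survivors as showing value beyond rated confidence, and request more data if none survive.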